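A cancer biologist who grows cells on fluorescent gelatin naturally assumes that every dark patch has been digested. Yet glioblastoma cells depleted of the kinase Pyk2 can rip the coating off the glass, probably by pulling harder. The tears get scored as digestion, which can conceal a real inhibition.

The general point is that a weakly held layer can be removed intact, and a measurement of what remains will report it as destroyed. Now try a case from biocatalysis.

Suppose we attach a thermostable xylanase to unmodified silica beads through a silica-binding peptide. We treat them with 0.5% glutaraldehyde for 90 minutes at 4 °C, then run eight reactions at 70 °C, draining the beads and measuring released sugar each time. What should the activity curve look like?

The enzyme is our gelatin, and falling activity is our dark patch. The removal would come from liquid exchange instead of traction, but the misreading is the same. I would suspect a decline steeper than heat alone produces, tempting us to reject a good enzyme.

On zeolite, which also lacks amines, this mild treatment leaves about half the enzyme removable. Even 3% leaves about a fifth, and retention can take 10%. For our beads, that needs checking. Compare those three concentrations, then challenge each preparation and an uncrosslinked control with 1 M betaine at pH 6. Activity in the eluate means more crosslinking is needed. Take the lowest concentration that stops release while keeping the enzyme active.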